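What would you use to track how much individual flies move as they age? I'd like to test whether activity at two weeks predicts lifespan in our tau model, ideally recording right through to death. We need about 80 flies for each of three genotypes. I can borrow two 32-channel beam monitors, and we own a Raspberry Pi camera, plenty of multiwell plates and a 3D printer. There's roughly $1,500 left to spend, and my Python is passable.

I'd use Pi cameras, since the beam monitors cover only 64 of your 240 flies. House flies singly in ten 24-well plates with surface-dried food and printed, ventilated lids, mixing genotypes within plates.

Three or four Pis with NoIR cameras, 850 nm backlights and infrared-pass filters should cost $700 to $1,000. Track at two frames per second using OpenCV background subtraction, saving coordinates and occasional stills. Last movement gives death time, which you can confirm at transfers.

Change plates Monday, Wednesday and Friday, using a printed well-to-well adapter to preserve identities without anaesthesia. Even in large wells, condensation may kill some genotypes more readily, mimicking a tau effect. Your vents may prevent this, but pilot all three genotypes into old age alongside vials, watching for drying, fogging and wet or stuck bodies.

If that fails, rotate staggered cohorts through the monitors on days 13 to 16, then follow survival in individual vials. Either way, fit a Cox model with activity and genotype.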